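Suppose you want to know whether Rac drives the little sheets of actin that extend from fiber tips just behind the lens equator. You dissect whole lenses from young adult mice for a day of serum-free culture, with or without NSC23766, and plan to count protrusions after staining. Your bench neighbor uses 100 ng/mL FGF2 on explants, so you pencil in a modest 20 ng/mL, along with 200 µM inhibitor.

Now, twenty sounds cautious, but it is about twenty times what these lenses need. Your neighbor is inducing differentiation, so that dose tells you little about maintenance. FGF itself suppresses the protrusions you came to count. At 5–25 ng/mL they are already reduced and the tips are packed tighter, leaving your inhibitor little to remove. You might conclude that Rac does nothing.

So put 1 ng/mL FGF2 in every dish. Don't go to zero, or you will create stray protrusions and stress fibers. Bring NSC23766 down to 100 µM as well, because fibers look abnormal at 200, and check for toxicity in your own medium.

Then fix some lenses at dissection and align their images with your vehicle controls at the fulcrum. You want smooth hexagons first, with lamellipodia behind them. Look carefully, because the evidence here is mostly qualitative, and even 1 ng/mL may cost you some lamellipodia. If the patterns disagree, test 0, 0.5, 1 and 5 ng/mL, and let the fresh lens decide.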